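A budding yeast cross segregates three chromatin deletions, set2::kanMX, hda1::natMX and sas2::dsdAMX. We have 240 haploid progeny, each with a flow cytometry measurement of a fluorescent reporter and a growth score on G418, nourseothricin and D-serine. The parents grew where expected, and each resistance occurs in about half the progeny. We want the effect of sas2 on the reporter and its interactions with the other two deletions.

Confirm the SAS2 genotype of every phenotyped stock by colony PCR before estimating anything. D-serine calls can fail much more often than antibiotic calls, and the cost follows from how the groups form.

Let true deletants average A and intact strains average B. With balanced alleles and random, symmetric error rate e, the scored groups average (1 − e)A + eB and (1 − e)B + eA. Subtraction gives (1 − 2e)(A − B). One wrong call in ten thus removes a fifth of the effect, and likewise of its interactions. Fitness-dependent errors can also create interactions.

Meanwhile, the resistant fraction is (1 − e)/2 + e/2 = 1/2, so segregation reveals nothing. Parents test only their own backgrounds.

Combine a flanking primer with cassette and native-gene primers giving different product sizes. Include both parents and a no-template control. Repeat blanks, restreak double-banded strains and check their ploidy, and retest plate disagreements from single colonies. Spot-check the antibiotic loci in about 30 strains, then fit resolved calls. Evidence on typical error rates is thin, so calculate yours from the confirmed disagreements.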